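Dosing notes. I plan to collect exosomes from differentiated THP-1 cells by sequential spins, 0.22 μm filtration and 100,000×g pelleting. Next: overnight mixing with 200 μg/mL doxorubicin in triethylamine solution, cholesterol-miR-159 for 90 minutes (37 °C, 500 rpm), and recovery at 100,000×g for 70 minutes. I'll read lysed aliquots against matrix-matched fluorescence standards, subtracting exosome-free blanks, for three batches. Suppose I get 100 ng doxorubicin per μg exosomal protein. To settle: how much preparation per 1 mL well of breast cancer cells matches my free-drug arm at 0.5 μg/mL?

I need 500 ng of doxorubicin per well, so I'm checking whether the handling makes the loading figure misleading.

Triethylamine deprotonates doxorubicin to help it cross membranes, but also makes it less soluble and less stable. Precipitate could pellet with the vesicles. Exosome-free blanks taken through the same tubes, incubations and spin would reveal that, and it would need to be a sizeable share of the signal to alter the dose. Quenching by RNA or lipid, and effects of the lysis reagent, are covered by lysis and matrix-matched standards. Drug lost to plastic or supernatant is already excluded because I measure after recovery.

Could the base and shaking rupture the vesicles? Dilute amine, cholesterol insertion and 500 rpm at 37 °C are mild treatments for small bilayers, so wholesale fragmentation seems unlikely. Even some breakage wouldn't change the measured drug per microgram of recovered protein.

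I would therefore add 5 μg of exosomal protein per 1 mL final well volume, since 500 ng divided by 100 ng/μg is 5 μg. For a stock at 1 μg/μL, that is 5 μL. Using each batch's own loading value, this matches the total doxorubicin in the 0.5 μg/mL free-drug arm.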